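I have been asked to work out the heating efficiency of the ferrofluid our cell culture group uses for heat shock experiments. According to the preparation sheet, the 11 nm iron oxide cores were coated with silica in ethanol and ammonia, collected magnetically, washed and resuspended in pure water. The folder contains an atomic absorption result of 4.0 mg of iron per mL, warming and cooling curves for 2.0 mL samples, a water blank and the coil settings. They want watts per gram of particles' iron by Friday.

An atomic absorption figure comes from digesting the fluid and counting every form of iron, while a warming curve comes only from cores able to dissipate energy in the field. Dividing one by the other describes the particles as long as both refer to the same iron.

Would they differ here? They would if the fluid had been stabilized in warm citric acid, which can convert around half the iron into soluble species and fragments too small to heat. I would then need the fluid's spontaneous moment to find the magnetic mass. But this sheet describes an alkaline silica coating, magnetic collection and pure water. There was no etching step, so I can treat the measured iron as core iron.

I will fit the initial warming slope, subtract the blank and correct for losses using the cooling curve. Multiplying by the heat capacity, about 8.4 J/K for the liquid, gives watts. Each sample holds 8.0 mg of iron, so I will divide by 0.0080 g and send the result with the field amplitude and frequency.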